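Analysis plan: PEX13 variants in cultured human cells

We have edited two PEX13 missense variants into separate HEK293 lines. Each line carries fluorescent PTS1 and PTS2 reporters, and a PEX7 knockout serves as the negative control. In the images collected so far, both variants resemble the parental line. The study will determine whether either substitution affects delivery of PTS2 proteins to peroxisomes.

The primary comparison will be made at reduced PEX7, because an excess of this reusable carrier could make impaired transport look normal.

Calibration will come first. We will titrate PEX7 knockdown in parental cells and select a substantial reduction that preserves import. The tenfold starting target comes from largely qualitative evidence on one yeast motif and may not suit human cells. Immunoblots must show similar PEX7 levels across the lines being compared.

For each reporter and carrier level, we will calculate peroxisomal divided by cytosolic fluorescence, then subtract the variant's ratio from the parental ratio. Independent cultures will be the replicates. A PTS2 difference that emerges on knockdown, with PTS1 unaffected, will indicate impairment when carrier is limiting. Loss of both will suggest a general defect.

We will also compare organelle-pellet PEX7 with total PEX7 at native expression. Enrichment in a variant will suggest failed return to the cytosol, although placing it inside peroxisomes would require protease protection.

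If calibration fails, we will report that no defect was detected at native PEX7 and that an effect remains possible.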